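Why would a working enzyme look dead? I've been reading about AirID, which attaches biotin to nearby proteins. People check such enzymes by looking for biotin on the enzyme itself, but unfused AirID shows none even when active. Self-labelling also takes accessible lysines, which it possibly lacks. Offering it a protein carrying a biotin acceptor peptide reveals the activity.

What I take from this is that a test demanding two things can't tell me which one is missing.

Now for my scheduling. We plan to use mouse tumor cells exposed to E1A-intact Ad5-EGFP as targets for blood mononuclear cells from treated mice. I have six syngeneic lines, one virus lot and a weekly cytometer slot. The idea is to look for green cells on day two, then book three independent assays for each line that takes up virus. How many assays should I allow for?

That depends on my count of infected lines, and green demands two things as well. Entry corresponds to catalysis, and getting far enough to make EGFP corresponds to having the lysines. An infection that halts early would be scored as absent, so I'd book too few assays and throw out possible targets.

Mouse tumor cells without EGFP, hexon or killing can still make E1A, raise MHC I and CD80, and respond in vivo. I can't predict which of mine will, so I'll hold room for all eighteen assays and let E1A decide. First I'll infect at 0, 10, 100 and 1,000 PFU per cell and blot at 24 and 48 hours, with permissive human cells and an immediately washed sample as controls. Every line with new E1A keeps its three bookings.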